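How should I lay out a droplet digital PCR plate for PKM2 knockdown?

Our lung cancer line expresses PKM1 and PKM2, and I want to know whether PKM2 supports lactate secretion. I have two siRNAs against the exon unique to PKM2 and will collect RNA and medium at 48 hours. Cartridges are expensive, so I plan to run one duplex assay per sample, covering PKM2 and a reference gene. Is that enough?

Budget for a PKM1 assay on every sample. An siRNA that matches only one isoform often raises or lowers the others reproducibly, usually by less than it changes the target. The direction depends on the siRNA, so your two reagents could deplete PKM2 equally and leave quite different mixtures. Your duplex would never show that.

1. Expand to four PKM2 siRNAs if the exon allows, and transfect them separately. Potency varies, and two can agree on a phenotype that others fail to reproduce. Add a non-targeting control, an independent control transfection to gauge noise, a pool against both isoforms, and a PKM1 knockdown.

2. Assay PKM2, PKM1, a shared exon and your reference in every sample.

3. Divide each concentration by the reference concentration, then by the same quotient in the control. Call the PKM2 result T and the PKM1 result S. Report both, along with T/S.

4. Run three independent transfections. Believe a PKM1 shift if it recurs and exceeds the scatter between controls.

5. Check that the shared exon comes out near fT + (1 − f)S, where f is PKM2's fraction of PKM copies in control cells.

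6. Keep siRNAs that lower PKM2 both against control and against PKM1, even if PKM1 moves. If both drop about equally, you have a whole-gene knockdown.

7. Plot lactate against T, S and T/S. Your case is strongest if the effect holds whether PKM1 rises or falls and differs from that of PKM1 knockdown. Otherwise, PKM1 changes or off-target effects could explain it. A negative result with the pool does not rule out an isoform-specific role.

The evidence for these shifts covers few genes and their cause is unsettled, so only a pilot will tell you what your siRNAs do. Some may leave PKM1 alone.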